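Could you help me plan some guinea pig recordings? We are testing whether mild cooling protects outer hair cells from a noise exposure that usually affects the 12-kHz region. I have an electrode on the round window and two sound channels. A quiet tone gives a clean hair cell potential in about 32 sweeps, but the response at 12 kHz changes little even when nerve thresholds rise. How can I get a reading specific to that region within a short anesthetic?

Use 12 kHz as a suppressor, at 55 dB SPL, and play a 30 dB SPL probe near 5.7 kHz through the other speaker. Take the complex amplitude at 5.7 kHz with the probe alone and subtract its value with both tones. The remainder reflects the cells saturated near the 12-kHz place. Resist turning the suppressor up, as that may mask lost gain.

Putting both tones near 12 kHz would also target that region, but its currents would then differ in phase and mostly cancel. In chinchillas, close spacing leaves a remainder roughly 18 dB below a 4-kHz probe's response, while octave spacing leaves one about 8 dB down. For a deficit of D dB, multiply your sweeps by 2 × 10^(D/10). That suggests about 400 per condition with wide spacing, compared with 4,000.

The evidence is thin and those sizes may differ in guinea pigs, so pilot several nearby frequencies. Require baselines 6 dB above noise, estimated as half the difference between repeats. Then sweep at a fixed ratio and compare cooled and uncooled animals' losses against suppressor frequency.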